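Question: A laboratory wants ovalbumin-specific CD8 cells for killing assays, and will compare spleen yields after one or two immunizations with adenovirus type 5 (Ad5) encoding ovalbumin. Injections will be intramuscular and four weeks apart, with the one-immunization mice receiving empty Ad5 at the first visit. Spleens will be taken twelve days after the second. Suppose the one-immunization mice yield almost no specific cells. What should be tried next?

Model answer: The failing treatment would have followed a placebo made from the same carrier. A host that learns to resist a carrier can obstruct its next delivery, so the failure may belong to the pretreatment.

Here, even one exposure to empty Ad5 can weaken CD8 responses to a subsequently encoded antigen, and antibodies usually suffer too. The laboratory could wrongly decide that two immunizations are essential. Suppression isn't found by every lab, so it must be tested.

Before raising the dose, repeat both groups alongside mice given buffer and then vaccine, keeping route and timing identical. Confirm vector exposure by measuring anti-Ad5 antibodies. If the empty vector is responsible, buffer-first mice should yield more specific cells than vector-first mice. Test that difference two-sidedly, without assuming that it also applies to antibodies, and judge the extra immunization against the buffer-first yield.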